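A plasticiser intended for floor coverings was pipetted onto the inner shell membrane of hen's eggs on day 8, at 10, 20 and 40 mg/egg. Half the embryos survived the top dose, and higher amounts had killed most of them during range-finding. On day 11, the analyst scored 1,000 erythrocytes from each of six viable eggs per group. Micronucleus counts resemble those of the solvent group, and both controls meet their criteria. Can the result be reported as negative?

Begin with what produces a count. An embryo must receive enough compound to damage its dividing blood cells, and it must then live until sampling. A genotoxin is therefore visible only if its effective dose lies below the survival limit.

It follows that a very low survival limit can conceal activity. The working boundary is strong toxicity below 1 mg/egg. Flat counts in that region call for a single application on day 9, when higher doses may be tolerated.

Here the limit is 40 mg/egg, forty times that boundary, so the reason for changing days is absent. Survival of 50% meets the 40% minimum. The dose-related deaths also indicate exposure, so analytical proof of uptake is unnecessary.

The ordinary analysis therefore applies. Convert each egg's count x to √x + √(x+1), which steadies the variance of small counts, and average within groups. Compare each mean with the historical solvent mean plus four standard deviations, and run a one-sided umbrella Williams test at P < 0.05. If neither flags an increase, report the day-8 result as negative.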